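LC-1, although published as a NaPi-IIa inhibitor, blocks all three SLC34 phosphate transporters: NaPi-IIa, NaPi-IIb and NaPi-IIc. In human kidney brush border vesicles, it blocks roughly 20–40 percentage points more sodium-dependent phosphate uptake than the NaPi-IIa-selective inhibitor BAY-767. Assigning all LC-1-sensitive uptake to NaPi-IIa therefore likely overstates its share. Validation in mice hides the disagreement, because there the two inhibitors give almost the same answer.

**What causes the gap?**

The extra block likely reflects NaPi-IIb/c activity, since NaPi-IIc is present in the human brush border. However, solubility caps both inhibitors at 100 µM, so BAY-767 may leave some NaPi-IIa active. This untested explanation could account for some or much of the gap.

**What should I do?**

For human vesicles, split each preparation among 100 µM BAY-767, 100 µM LC-1 and vehicle, with 1% DMSO throughout. Measure 10-second uptake at 25°C and pH 7.4, subtracting uptake in 125 mM KCl from uptake in 125 mM NaCl. This approach is recommended, although its human estimates have not been compared with an independent measure of NaPi-IIa activity.

If LC-1 blocks more, you have detected the gap but not its cause. Report both values even if they agree, because agreement does not prove complete or selective block. If neither blocks, troubleshoot the compounds and assay.

**How should I interpret the numbers?**

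Express each as a percentage of sodium-dependent uptake with vehicle. Report LC-1-sensitive uptake as an estimate of total SLC34 activity. Treat BAY-767-sensitive uptake as a lower bound for NaPi-IIa, provided the compound stays selective at 100 µM. Call the difference "additional LC-1-sensitive uptake".

**What if I need to assign the gap to NaPi-IIb/c?**

First run the same assay on vesicles from cells expressing human NaPi-IIa as their only SLC34 transporter, subtracting background from non-expressing cells. Equal, near-complete block argues against leftover NaPi-IIa, so label the gap as presumed NaPi-IIb/c. Otherwise, leave it unassigned.

**Where does this apply, and when is LC-1 alone enough?**

The gap is established in vesicles from frozen kidneys of infants and of hypertensive adults in late middle age. Do not assume that it disappears in other human material, or that it measures reabsorption in living people.

LC-1 alone is adequate for kidney vesicles from normally fed C57BL/6 mice, where NaPi-IIb/c contributes almost nothing, and for cells whose only SLC34 transporter is NaPi-IIa. For human kidney vesicles, run both inhibitors and report both results.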